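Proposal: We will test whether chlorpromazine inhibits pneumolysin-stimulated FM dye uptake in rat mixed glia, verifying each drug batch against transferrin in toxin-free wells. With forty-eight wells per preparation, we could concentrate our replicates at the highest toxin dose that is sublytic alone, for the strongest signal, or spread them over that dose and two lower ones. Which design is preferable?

Review: Drug potency is not a concern, since every batch is verified. What troubles me is adding a second stress to cells already at their limit for the first. A limit established for one agent need not hold in company, and the resulting injury can obscure whatever the second agent blocks.

Chlorpromazine behaves this way in glia. It inhibits uptake at low pneumolysin doses, whereas at higher ones it raises cytotoxicity and fails to inhibit, possibly because leakage or repair adds fluorescence. The first design could therefore give a very precise negative and a false claim of pathway independence.

Take the second, for instance with the sublytic limit, a half and a quarter of it. Include vehicle, drug, toxin and the combination at each, and score the propidium iodide-positive fraction during uptake in all four. Base the conclusion on doses with measurable stimulation, under about 5% permeabilization and no extra damage from the drug. If inhibition vanishes only where damage climbs, those doses cannot identify the route.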